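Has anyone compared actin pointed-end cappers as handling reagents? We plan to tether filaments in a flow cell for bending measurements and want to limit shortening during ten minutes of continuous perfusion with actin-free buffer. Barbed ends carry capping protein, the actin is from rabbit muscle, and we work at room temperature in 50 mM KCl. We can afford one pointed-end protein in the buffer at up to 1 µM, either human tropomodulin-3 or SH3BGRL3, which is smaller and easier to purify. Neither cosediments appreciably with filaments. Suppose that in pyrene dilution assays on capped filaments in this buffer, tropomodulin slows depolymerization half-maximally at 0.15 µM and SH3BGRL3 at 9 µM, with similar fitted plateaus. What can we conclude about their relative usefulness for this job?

With the barbed ends capped and no actin in the buffer, your filaments will shorten mainly from their pointed ends. At a few tenths of a subunit per second, you might lose around half a micrometre in ten minutes, so the useful comparison is how much of that each protein can prevent at 1 µM.

Assuming simple saturation, tropomodulin-3 would deliver about 87 percent of its maximal effect and SH3BGRL3 about 10 percent. Similar plateaus suggest similar protection at saturation, but SH3BGRL3 would need roughly 60 µM to match what tropomodulin does within your budget. Its plateau may be extrapolated, although fitting error is unlikely to erase a sixtyfold gap.

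The lack of cosedimentation doesn't count against either protein. There is only one pointed end per thousands of subunits, so even a good capper can be invisible in a pellet. It also argues against extensive side binding, which could otherwise alter the stiffness you want to measure.

Tropomodulin-3 can bind actin monomers, but sequestration would favour disassembly in a dilution assay, so it cannot readily explain the protection. Under perfusion, released monomers wash away anyway. Tropomodulin also caps more tightly with tropomyosin, but your numbers already describe its performance without that help, and adding tropomyosin would change the mechanics. Dissociation during flow matters little as long as free capper is always arriving to replace it.

I would use tropomodulin-3 at 1 µM throughout the perfusion. I am confident that it is the more useful reagent under these conditions, and less sure of the absolute protection, which depends on the plateau. If saturation nearly stops subunit loss, expect shortening to be seven or eight times slower, while SH3BGRL3 would barely change it. As a single check, compare contour lengths at the start and end of your first ten-minute run to confirm that the remaining loss is tolerable for your bending analysis.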